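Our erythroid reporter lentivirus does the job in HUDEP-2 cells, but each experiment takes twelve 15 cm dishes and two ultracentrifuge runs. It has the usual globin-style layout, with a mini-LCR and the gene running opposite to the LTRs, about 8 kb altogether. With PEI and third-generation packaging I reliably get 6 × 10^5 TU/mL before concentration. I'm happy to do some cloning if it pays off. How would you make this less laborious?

I'd first transduce fewer cells and expand them, since HUDEP-2 cells keep growing and your titer is usable unconcentrated. For 2 × 10^5 cells, 1 mL gives a nominal MOI of 3. Try a dilution series, spinning at 800 g for 60 minutes at 32°C with 4 to 8 µg/mL polybrene, then return them to expansion medium. Sort and bank the pool, aiming for under 30% positive if you want mostly single copies. One dish, frozen in aliquots, would cover many experiments.

If you need large fresh transductions, as for a screen, cloning should pay off. Long LCR vectors yield many incomplete genomes and transduce poorly, so trim to the HS2, HS3 and HS4 cores and remove dispensable sequence, aiming for 5 to 6 kb. A severalfold gain is realistic, possibly with lower expression per copy. The reverse orientation is there to preserve introns, so if you don't need them, also try a forward intronless reporter without its internal polyA signal. Compare versions in six-well plates, titer on HUDEP-2 and check expression after differentiation.

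If the construct must stay intact, try adding a Tat plasmid or using PKR-knockout producers, both of which can help globin vectors. You can also replace the ultracentrifuge now: leave filtered supernatant overnight at 4°C in 10% PEG 8000 and 0.3 M NaCl, then spin at 1,600 g for an hour.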